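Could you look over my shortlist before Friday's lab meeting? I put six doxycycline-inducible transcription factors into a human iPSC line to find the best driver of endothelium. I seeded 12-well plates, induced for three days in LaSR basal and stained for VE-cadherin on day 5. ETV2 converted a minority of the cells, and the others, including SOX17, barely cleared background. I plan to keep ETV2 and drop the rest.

Keep all six for now, because unpassaged cultures and the base medium can each hide a strong factor. Induce each in LaSR basal, mTeSR and plain DMEM/F12. On day 2, replate half the wells at 18,000 cells/cm² on laminin-511 fragment with 5 µM Y-27632, continuing doxycycline. Replating can lift SOX17 from a few percent to nearly half without added growth factors, while DMEM/F12 can roughly triple ETV2 conversion without passaging. The replating evidence comes mostly from SOX17 in one line, so compare against your undisturbed wells before ranking.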